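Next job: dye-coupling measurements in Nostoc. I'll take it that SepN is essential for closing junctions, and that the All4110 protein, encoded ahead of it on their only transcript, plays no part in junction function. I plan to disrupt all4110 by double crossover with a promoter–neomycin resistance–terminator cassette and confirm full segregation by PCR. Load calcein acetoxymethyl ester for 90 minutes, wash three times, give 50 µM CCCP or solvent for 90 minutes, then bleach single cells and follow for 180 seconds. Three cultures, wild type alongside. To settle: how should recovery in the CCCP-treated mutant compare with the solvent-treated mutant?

Let's start with what recovery measures. A bleached cell brightens when calcein diffuses in from its neighbours through open septal junctions. In the wild type, CCCP collapses the proton motive force, the junctions close, and recovery largely stops. If we removed only All4110, we would expect the same in the mutant.

But we are putting a terminator upstream of sepN on its only transcript. Transcription from the native promoter will stop in the cassette, and the cassette's own promoter also lies ahead of that terminator. With no separate promoter to rescue it, sepN should be largely silenced. Some readthrough is possible, but it would have to supply enough SepN to gate most junctions, which is unlikely with an effective terminator. Our segregation PCR would look perfect, because it says nothing about sepN expression.

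Could we see recovery with the junctions shut? Leftover ester could generate fresh calcein, but after three washes and another 90 minutes, little should form within 180 seconds. We can also check that the neighbours dim as the bleached cell brightens, as real transfer requires.

So we should expect the CCCP-treated mutant to keep recovering about as well as the solvent-treated mutant, while CCCP strongly suppresses recovery in the wild type. The mutant's baseline exchange may differ from the wild type's, but it should show little or no closure response. That would reflect a polar loss of SepN and would not implicate All4110 in gating. To separate the two, we should measure sepN transcript and either supply sepN alone in trans or make a markerless, in-frame all4110 deletion. On your assumptions, both strains should close their junctions in CCCP.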